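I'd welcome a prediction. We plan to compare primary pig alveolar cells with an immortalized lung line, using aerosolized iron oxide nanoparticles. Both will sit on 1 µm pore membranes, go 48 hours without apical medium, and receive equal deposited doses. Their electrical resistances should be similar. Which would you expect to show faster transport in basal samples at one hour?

I'd first ask what else could lift that reading in one group. A measure with two sources will single out whichever group is rich in the unwanted one. People mapping synapses find unconnected neurons among their best-scoring pairs, because the statistic rewards predicting silence as well as predicting firing.

Your unwanted source may be the shallowness of the liquid covering the cells. Cultures in air set this themselves, and alveolar lines can differ severalfold within a day. Primary alveolar layers tend to be thin, roughly 5–15 µm. If your line's layer is much deeper, its particles will be more dilute and farther from the surface. I'd then suspect that the primary cells will lead, even with no better transport. The evidence is thin and comes from gold, so I can't promise it.

Measure both depths at exposure time on about ten spares each. Pipette without rinsing, and take depth in µm as 10 × volume (µL) / area (cm²). The primary cells may need confocal imaging, since pipetting fails below about 10 µm. Then collect apical rinses, cells and basal medium separately at one and 24 hours. If the deeper culture holds particles apically and later closes the gap, equalize depths and recheck the barriers. A lag caused by the liquid should then shrink.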